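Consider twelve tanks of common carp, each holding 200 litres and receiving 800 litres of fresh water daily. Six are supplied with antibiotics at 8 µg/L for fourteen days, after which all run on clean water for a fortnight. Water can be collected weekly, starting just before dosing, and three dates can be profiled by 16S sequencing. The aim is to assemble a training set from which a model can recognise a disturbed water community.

Start with what a water sample contains. In a well-mixed tank with volume V and flow Q, the fraction of original water remaining after time t is exp(−Qt/V). Here Q/V is four per day, leaving about 2% after one day. Dissolved drug and suspended cells leave with that water, so a lasting shift needs continued growth or reseeding. Attached skin bacteria are not flushed in the same way. This plausibly explains why water can resemble controls within a week of washout while skin remains altered.

The shift also needs time to build, perhaps two weeks at low doses. Expected divergence is therefore greatest at the end of exposure. Filter and freeze every date, but sequence day 14 first, baseline second, and then either washout for fading or day 7 for early detection.

It follows that exposure history cannot supply the labels. If one of two “positive” dates has faded, half the positives resemble negatives, and the model is pushed towards tank identity and false alarms. Record history separately. Label baselines and controls undisturbed, and provisionally treat day 14 as disturbed, day 7 as uncertain and washout as having no detectable disturbance.

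Each profile also reflects shared drift and tank individuality. Same-day controls account for drift, while baseline reveals pre-existing differences. Using training tanks at equal read depth, calculate Bray–Curtis distances and then, for each date:

E = mean treated-to-control distance − mean control-to-control distance.

Confirm disturbance only where E clearly exceeds zero and its baseline value, supported by PERMANOVA permuting whole tanks. Omit ambiguous sets. Judge R², the treatment sum of squares over the total, against its chance mean of 1/(n−1). Three tanks per group allow only ten distinct splits, so p cannot fall below 0.1.

Finally, check that held-out scores rise and fall. Flushing arithmetic does not prove recovery of water or fish, and the timings are thinly supported. Remeasure them wherever water recirculates, doses are therapeutic or residues linger.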